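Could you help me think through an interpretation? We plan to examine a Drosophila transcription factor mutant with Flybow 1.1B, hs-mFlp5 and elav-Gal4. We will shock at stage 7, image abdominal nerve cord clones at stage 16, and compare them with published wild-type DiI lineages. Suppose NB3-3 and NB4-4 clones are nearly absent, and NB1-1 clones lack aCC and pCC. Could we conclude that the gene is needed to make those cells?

You would be inferring absent cells from absent label, using a reference that was marked in another way. A mark that takes effect partway through development omits descendants born beforehand, and can skip founders that mature long after it was triggered. Both omissions look like biological losses beside a more complete method.

DiI marks the neuroectodermal cell immediately. Flybow recombination appears to wait until the neuroblast delaminates, and often until it has divided. NB3-3 and NB4-4 delaminate late, while aCC and pCC are the first-born cells of NB1-1. Your supposed result is what normal embryos give after an early shock, so it would not establish any role for the gene.

Run mutants and controls with the same Flybow components, and divide each genotype into two cohorts. Shock one at stages 5–8, about 2.5–3.5 hours after laying at 25°C, and the other at stage 11, about 6–7 hours. Judge NB3-3 and NB4-4 in the later cohort, where controls should yield useful numbers. A shortage confined to mutants would then merit following up. Neither window can be trusted to label aCC and pCC, so test for those by labeling single neuroectodermal cells with DiI in both genotypes.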